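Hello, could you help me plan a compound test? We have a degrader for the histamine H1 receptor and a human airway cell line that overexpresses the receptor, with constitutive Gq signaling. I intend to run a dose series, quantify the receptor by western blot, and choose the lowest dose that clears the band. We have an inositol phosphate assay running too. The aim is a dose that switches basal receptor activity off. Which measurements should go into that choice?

Choose the dose by comparing signaling with that of receptor-knockout cells. A cleared band does not establish that activity has stopped. The viral receptor US28 keeps most of its inositol phosphate signal in infected glioblastoma cells even when its protein becomes undetectable by blot. That mismatch is not established for H1 or for degraders, so check your own system.

Run receptor-expressing and matched knockout cells together, giving both vehicle and every dose. Label with tritiated myo-inositol, accumulate for three hours in 20 mM lithium chloride, and express inositol phosphate counts as a fraction of total incorporated label. Blot parallel wells at several exposures.

Confirm first that vehicle-treated expressing cells signal above the knockout. Then subtract the matching knockout reading at each dose and divide by the corrected vehicle value to get the activity remaining.

Take the lowest dose at which the expressing cells match the knockout. If every dose leaves them well above it, report partial inhibition, even with empty lanes, and use the knockout as your off condition.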